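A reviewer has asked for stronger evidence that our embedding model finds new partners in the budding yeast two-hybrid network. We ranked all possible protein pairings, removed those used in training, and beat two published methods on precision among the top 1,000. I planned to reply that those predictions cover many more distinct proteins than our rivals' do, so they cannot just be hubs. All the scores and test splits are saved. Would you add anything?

In two-hybrid networks, a protein paired with itself is far more likely to be positive than two proteins picked at random, sometimes by tens of times. A model can therefore gain precision from homodimers alone. Your coverage argument cannot exclude this, since 1,000 self-pairs would cover 1,000 proteins. New experiments on that list would simply confirm the real homodimers.

Give the reviewer the number of self-pairs in each method's top 1,000 and among its correct predictions. If all lists contain few, top-list precision will barely move.

Then present two comparisons. For partner discovery, mask the diagonal and training pairs for every method, discard self-interactions from the test positives, and draw a new top 1,000. Report precision and area under the precision-recall curve. Answer the hub question by adding a degree-product baseline and stratifying by training degree. For self-interaction, rank the diagonal alone against random and degree-based orderings, because self-binding proteins tend to be well connected.

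Keep your claim if the lead survives masking. Otherwise, credit it to homodimer prediction, which has its own uses.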